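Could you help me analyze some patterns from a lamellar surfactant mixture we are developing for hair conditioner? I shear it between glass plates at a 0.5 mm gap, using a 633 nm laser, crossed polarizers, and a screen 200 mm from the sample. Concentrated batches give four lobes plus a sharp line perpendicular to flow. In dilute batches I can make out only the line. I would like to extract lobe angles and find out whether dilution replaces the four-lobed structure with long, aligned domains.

Find out whether the line is there without any conditioner. The plates or optics can create it despite the crossed polarizers, and it could be hiding weak lobes in your dilute batches. That would look just like a structural transition. Support for this effect is qualitative and limited to one instrument, so check yours as follows.

1. Take blanks with your usual beam position, polarizers, exposure, and gain at several rotations of the lower plate, for example every 45°. Preferably rotate the upper plate too. This step matters most, because each rotation puts different glass in the beam and a lone blank can look perfectly clean.

2. If any blank contains the line, clean the glass and optics or locate a clear plate position, and measure your batches again. Dust is a possible cause, although a blank does not prove that.

3. Mask whatever artifact remains. Set the sector widths from the blanks, use them for every dilution, and enter those pixels as missing rather than zero. Avoid subtracting one blank, since the line can change with plate angle.

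4. For each pixel at distance r from the beam center, calculate θ = arctan(r/L) and q = (4π/λ)sin(θ/2), with L = 200 mm and λ = 0.633 µm. Choose one q band that avoids the beam stop and resolves the lobes, and plot its intensity against azimuth for every batch.

5. Give angles only when you can identify all four peaks reproducibly. Opposite peaks should be about 180° apart and hold still when you widen or narrow the mask a little. Call obscured lobes unresolved, because dilution may not have removed them.

6. State the confirmed artifacts, blank procedure, and masked sectors in your caption. For any images lacking a control, say that the source of the line is undetermined.

Sheared samples can also give real streaks. If yours never appears in a blank, persists after cleaning and a fresh loading, and changes repeatably with shear, leave it in and interpret it as micron-scale structure. To establish how the bilayers themselves are oriented, add birefringence or X-ray measurements.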